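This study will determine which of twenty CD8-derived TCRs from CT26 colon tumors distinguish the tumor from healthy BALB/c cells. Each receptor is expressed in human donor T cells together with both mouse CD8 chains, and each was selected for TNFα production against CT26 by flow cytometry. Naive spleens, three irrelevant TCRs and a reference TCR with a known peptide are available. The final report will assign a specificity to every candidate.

**Endpoints.** The primary endpoint will be the percentage of CD107a-positive cells after splenocyte coculture. TNFα will be secondary because it can remain near baseline during clear degranulation against normal cells, probably reflecting their lower antigen display.

**Acquisition.** All receptors will meet medium, CT26, and dye-labeled fresh and cultured splenocytes. CD107a antibody will enter at time zero, followed by monensin and brefeldin A at one hour and staining at five. We will analyze live, dye-negative human cells bearing the introduced TCR and CD8.

**Decision rule.** For each marker, net response = candidate on splenocytes − max(candidate in medium, irrelevant TCRs on matched splenocytes). A reproducible net response above three negative-control standard deviations in either marker will establish self-reactivity. Absent TNFα will never overrule positive CD107a. Borderline positives will undergo class I blockade. Provisional tumor specificity will require two negative markers and valid controls.

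**Limitations.** Support for the sensitivity difference is qualitative, so a reference peptide titration will establish both detection limits. These classifications will establish neither toxicity nor safety in animals.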